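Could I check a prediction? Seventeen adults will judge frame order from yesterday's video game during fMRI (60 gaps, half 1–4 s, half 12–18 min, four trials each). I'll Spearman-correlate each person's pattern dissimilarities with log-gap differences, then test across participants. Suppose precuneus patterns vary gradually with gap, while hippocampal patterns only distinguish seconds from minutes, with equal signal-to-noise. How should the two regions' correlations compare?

Imagine both regions giving convincing group correlations, and the hippocampus being wrongly labelled as graded. The step to examine is the model matrix, since testing across participants can't reveal which part of it produced the fit.

A few extreme gaps are unlikely to be responsible, because Spearman ranking limits their leverage. The two clusters matter much more. Natural-log differences reach only 1.4 among short gaps and 0.4 among long ones, but span about 5.2 to 7.0 between clusters. All 900 between-cluster pairs therefore outrank all 870 within-cluster pairs. That split alone accounts for three quarters of the rank variance, so a noiseless binary code correlates at about 0.87, against 1 for a perfect log code.

With only four trials per gap, noise will shrink both values and largely swamp the small within-cluster differences that give the precuneus its advantage. As a rough illustration, you might get 0.10 versus 0.095, a difference that seventeen participants are unlikely to resolve.

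Expect similar positive correlations in both regions, with at most a slight precuneus edge. This analysis won't distinguish graded from categorical coding. Test log-gap differences while controlling for a same-versus-different-cluster matrix, or within each cluster, where only the precuneus should show a relationship. If you can still change the design, add intermediate gaps, such as 15 seconds, one minute and four minutes.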